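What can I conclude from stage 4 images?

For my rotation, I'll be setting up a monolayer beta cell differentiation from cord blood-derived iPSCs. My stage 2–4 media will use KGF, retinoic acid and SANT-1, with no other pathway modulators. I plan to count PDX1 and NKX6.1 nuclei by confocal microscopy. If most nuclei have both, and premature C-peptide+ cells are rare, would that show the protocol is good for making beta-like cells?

Those counts come from two antibodies, each reporting one protein, so a nucleus is scored as double-positive whatever else it expresses. In at least one protocol without BMP inhibition, which yours also lacks, those nuclei contain intestinal CDX2 and the cells yield very few beta-like cells. Rare premature endocrine cells don't help your case, since productive protocols can have more.

Add a CDX2 channel at the end of stage 4, and image definitive endoderm as your negative control. Divide triple-positive nuclei by all PDX1+/NKX6.1+ nuclei, ignoring CDX2 in neighboring cells. With no established cutoff, you also need a sister well stained for NEUROD1 and NKX2.2 after three days of induction.

Should co-expression be high and induction weak, give 50 ng/mL Noggin across stages 2–4. It boosts output in the protocol known to fail, but can hurt progenitor formation elsewhere, so keep untreated wells alongside. Should induction be weak with little co-expression, examine your induction recipe first.

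Whatever the CDX2 images show, run wells to the end, and keep the version that makes enough C-peptide+/NKX6.1+ cells for your project.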